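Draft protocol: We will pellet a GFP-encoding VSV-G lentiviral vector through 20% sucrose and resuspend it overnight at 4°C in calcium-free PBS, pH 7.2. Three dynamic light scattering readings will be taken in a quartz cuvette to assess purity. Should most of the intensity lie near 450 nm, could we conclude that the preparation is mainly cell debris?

Comments: The draft identifies objects by size, although its units might join. An unresolved group registers as one oversized individual. Yeast mutants that fail to separate after division do this in a cytometer, where a whole clump passes for one bright cell. Here, grouped virions would pass for debris, and you could discard usable vector.

Purification strips away serum proteins that keep this vector apart. It then self-aggregates even in neutral, calcium-free PBS, and a 400–500 nm main peak is expected. Identify that peak before judging purity:

1. Measure the vector, buffer and an identically processed mock harvest at fixed instrument settings.
2. Titrate serum to 10% at several vector dilutions, below pH 7.4. The large peak should recede as serum per virion rises.
3. Pass test aliquots through 0.2 µm filters. Dispersed vector should keep its signal and its p24 capsid protein.
4. Check whether anti-VSV-G magnetic beads remove the large peak from untreated material.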